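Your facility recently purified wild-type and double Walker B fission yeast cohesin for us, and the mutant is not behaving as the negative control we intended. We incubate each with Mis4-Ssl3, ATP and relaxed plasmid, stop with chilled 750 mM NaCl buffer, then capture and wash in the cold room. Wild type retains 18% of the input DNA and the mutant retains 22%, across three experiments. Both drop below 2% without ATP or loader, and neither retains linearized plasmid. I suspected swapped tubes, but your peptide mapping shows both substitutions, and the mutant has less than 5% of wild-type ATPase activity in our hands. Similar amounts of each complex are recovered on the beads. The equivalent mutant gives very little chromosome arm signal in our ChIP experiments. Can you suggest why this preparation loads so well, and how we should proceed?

The preparation looks sound, but the mutant is probably stalling before loading is complete, which would fit your ChIP. It still binds ATP and forms a gripping intermediate, enclosing DNA between Mis4 and Psm3. This enclosure survives cold high salt and lets linear DNA escape, so it passes all your controls.

Wash as usual without nucleotide, then split the beads. Incubate half in 750 mM NaCl buffer at 32 °C for 60 minutes and keep half on ice. Save the supernatants, wash once more cold, rinse in 100 mM NaCl and elute. Wild type should keep most of its DNA while the mutant falls toward background. Check that cohesin stays on the beads, released plasmid is intact, and linearization frees the remainder. Count only DNA that survives warming as loaded.

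If the mutant signal persists, residual hydrolysis may suffice over a long incubation. Compare both complexes after 2, 5, 15 and 60 minutes of loading, keeping the warm step. A lagging mutant suggests slow hydrolysis.

Meanwhile, use no ATP and no loader as negative controls. If you still need a protein control, request a Walker A mutant, which impairs ATP binding.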